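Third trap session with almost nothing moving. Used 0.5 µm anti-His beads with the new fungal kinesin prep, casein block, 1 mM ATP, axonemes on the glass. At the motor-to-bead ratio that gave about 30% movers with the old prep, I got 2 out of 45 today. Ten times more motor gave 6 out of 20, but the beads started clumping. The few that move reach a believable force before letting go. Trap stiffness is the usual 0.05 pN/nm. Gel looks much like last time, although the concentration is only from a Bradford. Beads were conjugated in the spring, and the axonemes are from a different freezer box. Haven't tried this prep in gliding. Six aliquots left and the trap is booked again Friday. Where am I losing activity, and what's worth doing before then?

Most likely the new prep has less active motor, with aging beads second. Normal forces suggest the surviving motors are fine. Before Friday, use one aliquot for these checks:

1. Run a gliding dilution series, alongside old prep if available. Poor gliding implicates the motor, so try microtubule binding and ATP release, or reprep.
2. Pellet motor-loaded beads and compare input and supernatant by anti-His blot. Unbound motor suggests tired beads or leftover imidazole, so conjugate fresh beads or exchange buffer. Weak input signal suggests tag loss or an overestimated concentration, so check against BSA on a gel.
3. If both pass, compare the axonemes with the old box or taxol-stabilized microtubules.

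Sonicate beads briefly before adding motor to reduce clumping. If nothing glides, spend Friday repurifying.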